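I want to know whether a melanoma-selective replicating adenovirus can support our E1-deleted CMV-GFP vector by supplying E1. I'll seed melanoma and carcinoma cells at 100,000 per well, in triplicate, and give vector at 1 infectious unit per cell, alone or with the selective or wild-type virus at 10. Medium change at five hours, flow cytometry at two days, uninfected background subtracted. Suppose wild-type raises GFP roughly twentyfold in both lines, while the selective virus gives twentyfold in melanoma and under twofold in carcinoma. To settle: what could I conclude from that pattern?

I could conclude that the selective virus complements the vector in this melanoma line about as well as wild-type does, with little activity in the carcinoma line. Supplied E1 allows the vector genome to replicate, multiplying the GFP templates.

Could the extra virus alone boost GFP through uptake or stress? Coinfection raises the total infectious dose elevenfold, but carcinoma cells receive that same load of selective virus and rise less than twofold. Their twentyfold response to wild-type shows that they can be coinfected and can support the vector. A load effect would have to be both large and peculiar to melanoma, which is unlikely. Melanoma-selective E1 supply explains the whole pattern.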